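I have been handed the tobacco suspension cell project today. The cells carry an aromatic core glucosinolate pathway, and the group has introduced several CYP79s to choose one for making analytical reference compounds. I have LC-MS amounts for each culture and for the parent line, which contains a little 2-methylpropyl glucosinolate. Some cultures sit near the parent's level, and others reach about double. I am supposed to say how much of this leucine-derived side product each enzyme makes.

My first instinct is to subtract the parent, but that assumes the cells keep making their share once a CYP79 is working. In Nicotiana benthamiana leaves, that share can vanish. If it does here, a culture matching the parent might owe everything to its enzyme, and I would report zero.

The leaf evidence is scant and may not carry over, so I need my own test. I will ask for a line expressing phenylalanine-using CYP79A2, with the same pathway and culture conditions, and confirm that it is active. If its 2-methylpropyl level drops, the parent is no fixed blank. I cannot subtract the CYP79A2 line either, since weaker enzymes might suppress less.

My table will show raw amounts, both controls and detection limits. For culture mean M and parent mean B, I will assign max(0, M − B) through M, before sampling error and provided host production has not increased. Cultures matching B stay undecided until we test microsomes for oxime formation from leucine alone. I also want the aliphatic pathway tried before ranking anything, because the profile could change.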